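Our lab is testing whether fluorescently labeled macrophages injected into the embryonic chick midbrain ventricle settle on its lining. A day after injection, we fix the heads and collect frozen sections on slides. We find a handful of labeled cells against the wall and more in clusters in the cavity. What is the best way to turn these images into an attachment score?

I would not score those slides, because the clusters may have formed after the embryo was collected. Macrophages perched on a ventricular lining can come away during cryosection preparation and gather on the glass. Successful attachment would then look like failure. Washing unprotected slices in wells also removes cells.

With your next batch, keep the ventricles closed, support the fixed brain in agarose, and take vibratome slabs about half a millimeter thick. What counts most is embedding each slab again before further handling. Gently pipette on low-melting agarose (start at 2–3%, near 37°C), coverslip it until solid, then uncover it. Stain for ZO-1 with the gel in place to reveal the lining.

Using confocal planes with uniform staining, well inside the slab, report attached donor cells per lining area and tally free ones separately.

This technique has only modest support in mice, and your grafted cells may stick differently. Fortunately, they already fluoresce, so you can check that they occupy the same spots before and after staining.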